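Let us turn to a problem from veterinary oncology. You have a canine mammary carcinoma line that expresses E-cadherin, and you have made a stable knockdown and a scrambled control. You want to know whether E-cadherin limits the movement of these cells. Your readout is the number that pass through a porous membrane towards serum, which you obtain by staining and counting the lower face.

Most people would starve the flask, trypsinise and pipette the cells straight above serum. But think about what trypsin does. It takes apart the very contacts you are asking about. Your controls can slip through before rebuilding them, so both groups behave like knockdowns. Seeding thinly does similar damage, because a cell cannot make a junction alone. You must give the cells neighbours and time before you give them a gradient.

First, detach them, wash out the serum and resuspend them in serum-free medium. Leave out insulin and IGF1, which can suppress junction formation.

Second, multiply the membrane area by about 120,000 cells per square centimetre. A 6.5 millimetre insert with 8 micrometre pores takes roughly 40,000 cells.

Third, and this is the step to underline, starve them on the insert for 12 hours. Use 100 to 200 microlitres above and 600 below, all serum-free.

Fourth, carry the insert gently to a well containing 10 percent serum, keeping the upper medium as it is. Fix a spare now to learn how many have already crossed.

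Fifth, fix the others after about six hours for a fast line, or 10 to 24 for a slow one. Divide the knockdown count by the control count from the same experiment.

Will dog mammary cells cooperate? You have to find out, because this approach rests on one protein in melanoma, and starvation may not produce junctions elsewhere. Pilot the density and settling time, and look for viable controls with E-cadherin at their borders. If they tolerate 24 hours of starvation, the difference may widen.

Finally, run both groups dense and sparse, settled and unsettled, with equal total starvation. If contacts provide the restraint, sparse or unsettled controls should move towards the knockdown value. And never report "no effect" until you have seen junctions in your controls.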